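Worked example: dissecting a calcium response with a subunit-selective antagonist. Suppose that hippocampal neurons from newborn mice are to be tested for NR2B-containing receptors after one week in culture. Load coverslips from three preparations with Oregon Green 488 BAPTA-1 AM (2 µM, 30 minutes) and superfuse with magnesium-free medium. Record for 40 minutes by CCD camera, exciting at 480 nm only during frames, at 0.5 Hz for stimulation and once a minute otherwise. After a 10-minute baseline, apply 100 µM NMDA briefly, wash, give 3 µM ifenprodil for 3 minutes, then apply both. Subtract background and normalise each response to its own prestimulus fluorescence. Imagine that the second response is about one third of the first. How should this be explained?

I'll follow the signal from the calcium outside the cell. NMDA opens channels freed of magnesium block, and calcium enters through them and through voltage-gated channels recruited by depolarisation. Some is pumped out, some is taken into organelles, and some binds cellular buffers, leaving a fraction for the dye. These routes operate in both trials, but could the first application leave fewer receptors available? Calcium-dependent inactivation largely recovers over a wash and three further minutes. Lasting rundown might plausibly cost roughly 10 to 20%, but a two-thirds loss after one brief pulse in intact neurons is unlikely.

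Next I follow the dye, which is cleaved and trapped in the cytosol, and can then leak, enter organelles or bleach. Bleaching could shrink the second response, but illumination amounts to about 40 resting frames plus 30 per minute of stimulation. At an assumed few tenths of a second each, that is roughly a minute of light or less. Moreover, losing dye reduces resting and stimulated fluorescence together, so background subtraction and normalisation to each prestimulus value largely cancel it. Mimicking this result would require losing most of the cytosolic dye, so that uncorrected fluorescence dominated the baseline, which is implausible here.

Finally, bound calcium becomes light. This indicator has a dissociation constant of roughly 200 nM, so 100 µM NMDA may push it towards saturation. That would clip the larger first peak more, understating the inhibition, so it cannot explain the drop.

I would explain the result as ifenprodil blocking NR2B-containing receptors, which carry much, and probably most, of the NMDA-evoked calcium response. That fits week-old hippocampal neurons, and 3 µM is reasonably selective. The remaining third probably reflects incomplete inhibition of NR2B receptors plus less sensitive NR2A-containing ones, including mixed receptors. I would report about two-thirds inhibition of the calcium signal, without equating it to an exact fraction of receptors.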